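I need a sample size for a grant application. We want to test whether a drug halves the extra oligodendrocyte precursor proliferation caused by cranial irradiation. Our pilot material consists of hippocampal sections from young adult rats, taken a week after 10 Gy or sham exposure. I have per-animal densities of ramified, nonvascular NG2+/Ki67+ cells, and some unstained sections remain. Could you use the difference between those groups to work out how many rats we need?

That difference may overstate the response you want to halve, leaving the experiment underpowered. Microglial division rises about eightfold in this setting, and dividing microglia can be both ramified and NG2+ without an obvious lesion. A drug acting only on microglia could even appear to act on precursors.

First, stain the remaining sections for Ki67, NG2 and Iba1. In confocal stacks spaced at about 0.5 µm, judge the labeling around each Ki67+ nucleus. Tally Iba1+ cells separately, and retain nonvascular NG2+/Iba1− cells as presumptive precursors. Verify on additional sections that nearly all NG2+/Iba1− cells express PDGFRα. There is no dependable standard discount to apply in place of this recount.

Next, set Δ to half the irradiated-minus-sham difference in corrected density, and take s as the corrected standard deviation among irradiated rats. For 80% power at a two-sided 5% level, you need roughly 16s²/Δ² rats per arm. Allow a margin for pilot uncertainty, and budget for the same triple stain in the main experiment.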